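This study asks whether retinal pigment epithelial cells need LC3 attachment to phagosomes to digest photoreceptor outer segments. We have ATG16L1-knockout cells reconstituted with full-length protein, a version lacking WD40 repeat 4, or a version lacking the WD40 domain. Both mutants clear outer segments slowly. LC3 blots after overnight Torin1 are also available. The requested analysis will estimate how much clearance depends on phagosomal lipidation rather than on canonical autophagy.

That estimate requires a mutant that spares canonical autophagy, and neither deletion can be assumed to do so. Losing one repeat breaks the propeller, probably disabling both pathways and possibly FIP200 binding. Whole-domain loss is milder, but overnight stimulation can conceal hours of delay and poor basal turnover.

We will therefore base the estimate on the clearance difference between stable, expression-matched K490A and full-length lines, after confirming that K490A impairs phagosomal LC3 recruitment and that full-length rescue matches parental cells.

All lines, including the knockout, will undergo two checks:

1. We will measure flux after 0, 1, 3, 6, 12 and 24 hours of Torin1, subtracting loading-normalized LC3-II without bafilomycin from that with it.
2. We will label with azidohomoalanine for 18 hours, chase for two, and compare retention directly between untreated lines 12 hours later. Higher retention indicates slower degradation.

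Clearance defects in lines failing either check will not be assigned to one pathway. Published findings on domain removal conflict, so these local measurements will decide eligibility.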